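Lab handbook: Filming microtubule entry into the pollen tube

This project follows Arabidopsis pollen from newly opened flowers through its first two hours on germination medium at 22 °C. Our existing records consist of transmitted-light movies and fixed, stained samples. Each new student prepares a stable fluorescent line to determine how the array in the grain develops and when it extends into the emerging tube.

1. **Introduce LAT52::mCherry-MBD into wild type.** This N-terminally tagged MAP4 microtubule-binding domain reveals arrays in grains and tubes. Tubulin fusions give mainly diffuse grains, even as native-promoter pollen isoforms in their own mutants, and EB1 fusions are also unsuitable. Verify the domain's provenance, because accounts conflict.
2. **Establish a homozygous line with moderate signal and filaments at both stages.** High expression risks bundling, and tube labelling alone is insufficient.
3. **Validate both stages against anti-β-tubulin staining of wild type.** The marker has a mixed record elsewhere and may miss some microtubules. Discard excessively bundled lines.
4. **Score germination, growth rate and fertility.** All should be normal, although this alone cannot establish that the arrays are intact.
5. **Treat a sample with 1.5 μM oryzalin.** Genuine microtubules should vanish in roughly 15 minutes.
6. **Image dry grains in a humid dish before adding medium with 0.5% agarose.** Assembly begins within about two minutes and is easily missed. Keep recording through emergence, since microtubules enter when tubes are around 6 to 7 μm long.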